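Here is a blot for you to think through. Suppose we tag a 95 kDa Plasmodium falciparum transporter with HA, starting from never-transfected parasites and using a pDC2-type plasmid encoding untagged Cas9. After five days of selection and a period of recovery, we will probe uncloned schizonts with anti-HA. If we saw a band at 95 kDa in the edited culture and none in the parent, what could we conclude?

That size deserves attention when Cas9 itself carries 3xHA. The enzyme can persist beyond selection, and its anti-HA bands, at around 168 and 95 kDa, are missing from the parent just as a real target would be.

But look at what went into these parasites. Our Cas9 has no tag, and they have never received another construct. However long it stays, and whatever shorter forms it takes, it offers the antibody no HA to bind. The parent is therefore a sufficient control, and we identify the band as our tagged transporter.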